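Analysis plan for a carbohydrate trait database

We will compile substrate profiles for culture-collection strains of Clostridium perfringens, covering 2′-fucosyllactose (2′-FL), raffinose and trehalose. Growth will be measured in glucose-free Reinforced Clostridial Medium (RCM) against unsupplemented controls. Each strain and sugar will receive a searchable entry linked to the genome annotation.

Entries taken straight from RCM could label 2′-FL users as non-users, because C. perfringens strains that appear inactive there consume it in yeast-Casitone (YC) medium.

Every 2′-FL negative will therefore undergo 48 h in YC (YCFA with fatty acids and usual sugars removed), at 0% and 1% 2′-FL, alongside uninoculated and known-user controls. Supernatants will be chromatographed on thin layers with 2′-FL, lactose and fucose standards. "Use in YC" will require depletion plus increased growth or organic acids. Other outcomes will read "use not detected", with cleavage alone annotated. Runs in which the known user leaves the sugar will be repeated.

For remaining negatives carrying a GH95 fucosidase, we will check both predicted secretion and the presence of a fucosyllactose transporter with its binding protein. An intact gene with either will prompt further media. Without either, the pure-culture negative will stand.

The evidence does not extend to raffinose or trehalose, so we will check their negatives with a second medium and residual-sugar measurements. We will release each negative only with its media, incubation time and depletion result.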